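In the gut lymph nodes of young mice, about half of one subset of Thetis immune cells show no signal for RORγt, the marker normally required to count them. They belong to the subset all the same. They simply make very little of the marker, so the standard cytometry gate leaves them out.

Computational drug screening has a comparable trap. Receptor models are often kept only if their ligand sits as it does in the crystal. Yet a model with an unusual pose can be best at finding active compounds, possibly because its pocket fits other chemical families. In each case, an entry requirement describes familiar positives and shuts out less typical ones.

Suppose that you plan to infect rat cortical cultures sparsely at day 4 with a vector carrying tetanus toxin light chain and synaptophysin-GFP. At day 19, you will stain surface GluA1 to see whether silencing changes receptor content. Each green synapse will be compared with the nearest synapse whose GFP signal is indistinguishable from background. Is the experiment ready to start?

To count as silenced here, a terminal must glow, much as the immune cell must show its marker or the model its familiar pose. But the toxin is an enzyme, and many terminals can lose VAMP2 without detectable GFP. These will be scored as active, narrowing the difference and inviting the conclusion that release doesn't matter.

Even a cutoff at background cannot identify active neighbors. Unlike a modeling filter, this rule can't usefully be relaxed, so obtain controls that contain no toxin.

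1. Infect sister cultures on the same day with toxin or matched reporter-only virus, at similarly sparse levels.
2. In both, select synapses with unambiguously green terminals, on cells lacking somatic or dendritic GFP.
3. Check both groups on parallel coverslips, using intact-VAMP2 staining and evoked FM dye loading.
4. Compare the groups by coverslip, with preparation as a block.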